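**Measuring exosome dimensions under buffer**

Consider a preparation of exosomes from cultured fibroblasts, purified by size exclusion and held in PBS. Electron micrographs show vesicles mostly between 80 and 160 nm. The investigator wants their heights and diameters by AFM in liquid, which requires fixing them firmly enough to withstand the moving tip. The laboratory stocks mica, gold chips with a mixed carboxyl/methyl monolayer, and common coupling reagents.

The support largely decides the result. Treat cleaved mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then the exosomes, allowing 30 minutes and a PBS rinse for each. Direct EDC/NHS coupling to the gold seems milder, but tends to yield fewer, flatter vesicles with about half the volume-equivalent diameter. Rupture or selective capture may be responsible, and calculating an equivalent sphere reverses neither. Because this preference rests on little evidence, confirm that (D²H)^(1/3), where H is height and D is tip-corrected diameter, agrees with the micrographs. Report shapes as those of immobilized vesicles.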